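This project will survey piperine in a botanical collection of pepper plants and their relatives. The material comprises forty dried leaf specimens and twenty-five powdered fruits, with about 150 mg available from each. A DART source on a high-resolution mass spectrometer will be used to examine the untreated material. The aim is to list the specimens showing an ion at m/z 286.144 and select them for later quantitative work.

Run every specimen, whether leaf or powder, inside the tip of a folded filter-paper cone clamped on the gas axis. The paper keeps solids in place while desorbed compounds reach the spectrometer. Holding leaves in forceps would be quicker, but dry tissue can char and break up in the stream, so it shares the contamination risk of powder. Debris from one rich specimen could then put later ones on the list wrongly.

**Preparation.** A gloved analyst will fold a fresh 7 cm qualitative cellulose disc (80 g/m²) into quarters and open one pocket. Its tip will receive 10 mg of leaf or 20 mg of fruit powder. Clamp pressure alone will close it.

**Mounting.** The source outlet will stand 3 cm from the inlet. An open-window frame with a height stop will centre each tip while remaining outside the stream.

**Acquisition.** Spectra will be collected for 30 seconds in positive mode with helium at 3 L/min. Initial gas and grid settings will be 350 °C and 50 V for leaves, and 200 °C and 350 V for powders.

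**Tuning.** These values come from one instrument and may not suit piperine. Representative leaf and powder containing it will be run in triplicate, with height and temperature adjusted until signal-to-noise consistently exceeds 3. Exposure will not exceed 400 °C or one minute, to protect paper and sample.

**Controls.** An empty mounted cone will be measured at each setting and after every strong response, when the analyst will also check the paper for scorching and the interface for particles. A target peak in a blank will prompt cleaning and repetition of the affected specimens.

**Interpretation.** A peak at the target mass above the threshold, with a clean preceding blank, will count as presumptive piperine. Because enclosure often reduces sensitivity, other specimens will be recorded as not detected. Extraction and LC-MS/MS will establish identity, amounts and any trace occurrence.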